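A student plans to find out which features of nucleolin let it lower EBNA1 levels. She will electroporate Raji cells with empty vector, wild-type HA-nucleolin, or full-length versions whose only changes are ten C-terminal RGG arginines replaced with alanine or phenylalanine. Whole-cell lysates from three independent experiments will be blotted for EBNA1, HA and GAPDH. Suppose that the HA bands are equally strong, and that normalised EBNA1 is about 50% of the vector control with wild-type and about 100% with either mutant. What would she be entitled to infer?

Nucleolin is modular. Its C-terminal RGG region helps it bind RNA, including G-quadruplexes, while nuclear import depends on a separate bipartite signal ahead of the central RNA-recognition motifs. Losing ten positive charges might suggest a protein stranded in the cytoplasm, but both mutants retain that signal and should still enter the nucleus. Equal HA bands also exclude poor expression.

She can infer that these arginines, collectively, are required for added nucleolin to halve EBNA1 levels in Raji cells, and that neither alanine nor the bulky, aromatic phenylalanine can substitute. This fits a role in binding EBNA1 messenger RNA, although it does not distinguish a need for charge from a need for methylation.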